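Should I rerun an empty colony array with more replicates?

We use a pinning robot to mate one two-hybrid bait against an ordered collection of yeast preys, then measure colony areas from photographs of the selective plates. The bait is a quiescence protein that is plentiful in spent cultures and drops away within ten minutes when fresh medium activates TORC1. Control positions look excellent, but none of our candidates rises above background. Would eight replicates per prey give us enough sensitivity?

The ten-minute disappearance in fresh medium is what matters here. Every pinning refeeds your cells, so the bait may be missing at every position, and replication cannot fix that.

If the proteasome is responsible, block it in the agar. To each liter at about 55°C, add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. You end up with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The detergent gets the inhibitor into standard reporter strains, which can still form colonies. Rapamycin is a poorer first choice, since strong TORC1 inhibition stops growth and mild inhibition may not save your bait.

Pin the diploids onto selective and growth-control plates, each made both with drug and with DMSO and SDS alone. Photograph them after three days at 30°C. Look for preys that exceed the same plate's negative controls under selection but grow comparably otherwise.

Support for this recipe is slim, so blot for increased bait before repinning the whole collection. Verify hits biochemically, as the inhibitor affects many proteins.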